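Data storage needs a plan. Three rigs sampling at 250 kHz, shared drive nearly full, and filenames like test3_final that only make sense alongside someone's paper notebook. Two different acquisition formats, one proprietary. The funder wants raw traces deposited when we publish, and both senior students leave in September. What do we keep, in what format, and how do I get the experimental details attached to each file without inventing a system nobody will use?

Keep every meaningful recording in its original format, put a small metadata file beside it, and convert to an open format for deposition. Start with the two students' data, because you can buy storage after September but you can't recover what they know.

Have a script list their files in a spreadsheet, then ask them to annotate those behind papers and thesis figures first, with scans of the relevant notebook pages. Leave old filenames alone so their analysis still runs. By August, someone else should have reproduced one figure from each student using only the archive.

At 16 bits, one channel at 250 kHz produces 1.8 GB an hour, so three rigs recording four hours each working day make about 5 TB a year. A 30 to 40 TB network store with an automatic offsite backup would last several years, though institutional storage is better if affordable, because someone else maintains it. Keep controls, analysis code and valid runs that showed nothing. Delete only confirmed junk, such as broken membranes, and compress losslessly rather than downsampling.

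For new work, give each rig a short form that creates the session folder and a name from the date, rig, initials and run number. It should save a JSON file containing pore, lipid, buffer, analyte, concentration, side of addition, voltage, temperature and notebook page. Prefill it from the previous run so it takes thirty seconds, and have a nightly script build an index and flag gaps. If nobody can maintain scripts, a shared spreadsheet with one row per file works well.

For publication, export to HDF5 with the sampling rate, filter setting, scaling and units, and deposit it with the originals, metadata and a short loading script. Zenodo gives you a DOI and normally takes 50 GB per record, so ask your library about larger sets. Test the proprietary export this week, checking that the currents match, and keep a working copy of the vendor's software.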